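Reading that ubiquitin's bond to cysteine is fragile, one might hastily conclude that mass spectrometry cannot find it. Yet with plentiful material and no reducing agent, enough survives boiling and digestion to identify the site.

Similarly, a detergent gel ought to strip DNA from the lightly fixed protein p53, since the fixative reacts poorly with DNA. Short duplexes nevertheless stay attached, for unknown reasons. In both cases, enough remains to be detected.

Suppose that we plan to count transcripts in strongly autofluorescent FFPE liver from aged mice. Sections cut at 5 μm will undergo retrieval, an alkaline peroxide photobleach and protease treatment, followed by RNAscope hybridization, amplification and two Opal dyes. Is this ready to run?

The harsh step comes early, as though nothing assembled later could withstand it. Such precautions can underrate a bound structure while exposing something more delicate. Here the counterpart of the surviving bond and retained DNA is the amplification tree built on each transcript, and the delicate component is unprobed RNA.

The analogies cannot establish which tolerates bleach. Limited experience in human kidney tumor indicates that trees still give countable spots, whereas early bleaching impairs staining, probably through RNA degradation. We should therefore suspect undercounting in liver too.

Move the bleach after AMP1–3 and before the first HRP reagent and fluorophore. Use fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS for 30 minutes on a white lightbox, then rinse thoroughly with sterile deionized water and wash buffer. First compare bleached and unbleached adjacent liver sections at identical imaging settings. Background should fall, Ppib counts should hold, and dapB should remain blank.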